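To watch touch-sensing Merkel cells at work, researchers use a genetic switch that equips them with a fluorescent activity sensor. One such switch is selective in mouse skin, but in the mouth it can label mostly other cells. These also respond to pressure, producing convincing recordings from the wrong source.

Biochemists meet something comparable in an antibody meant to detect two phosphate groups on a myosin subunit. On blots it also detects a mutant with just one, probably because it mainly recognises that phosphate, which rarely appears alone naturally. Each tool seems exact until the sample offers it something new.

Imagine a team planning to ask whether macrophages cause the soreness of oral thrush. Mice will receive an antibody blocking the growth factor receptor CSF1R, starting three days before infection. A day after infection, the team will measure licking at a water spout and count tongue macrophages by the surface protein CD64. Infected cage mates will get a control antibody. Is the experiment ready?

Not while its cell identities are borrowed from other organs. Each tissue has its own inhabitants, and some may share the molecules used to pick out another type. The tongue's version of the mislabelled mouth cells is a group of immune sentinels, dendritic cells bearing the protein Langerin. They carry abundant CD64, so their disappearance could be read as macrophage loss, and any change in licking misattributed.

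Unlike the myosin antibody, this treatment also seems to miss its advertised target. In the acutely infected tongue, four days of blockade largely removes the dendritic cells, while macrophage-like cells remain about as numerous as in controls. The evidence is narrow and the explanation unknown.

The team must therefore count both what goes and what stays. It should include trypsin when digesting the tongue, to free cells from the lining, and distinguish phagocytes by Langerin instead of CD64. Absolute numbers of both groups should then be compared with those in the infected controls.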